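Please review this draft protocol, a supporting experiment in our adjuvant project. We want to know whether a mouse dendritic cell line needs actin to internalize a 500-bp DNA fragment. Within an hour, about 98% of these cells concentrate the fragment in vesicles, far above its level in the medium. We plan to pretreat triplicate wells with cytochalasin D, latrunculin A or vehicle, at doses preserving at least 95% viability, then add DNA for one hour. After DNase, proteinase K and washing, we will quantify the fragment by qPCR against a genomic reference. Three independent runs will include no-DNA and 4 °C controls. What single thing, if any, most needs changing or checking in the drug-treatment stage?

Your qPCR will count fragments that survive DNase and washing, per cell genome, so the first concern is whether the drugs could produce protected DNA without uptake. Leaky cells could admit the fragment, but they make up at most 5% of the population and would also admit DNase. Since nearly all your cells concentrate the fragment far above its level in the medium, passive entry into that minority is unlikely to mask a substantial block. Surface-bound DNA is addressed by the digestions and the 4 °C control.

A falsely low signal could come from cells rounding up and washing away, as often happens with these drugs, but the genomic reference corrects for cell number. General toxicity is limited by your viability criterion, and agreement between two drugs that disrupt actin by different mechanisms would make an off-target explanation unlikely.

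An unchanged signal is harder to read. It could mean that uptake does not need actin, or that actin was still working while the DNA was present. Your doses are defined only by survival, which an ineffective dose would also preserve. Moreover, the draft specifies pretreatment, and both drugs are reversible. If the DNA goes on in fresh, drug-free medium, filaments can recover well within the hour, leaving these avid cells time to take up plenty of fragment. Both drugs would then fail together, reproducibly across all three runs, and none of your controls would reveal why.

The main risk is therefore a false conclusion of actin independence, and the one thing to secure is that actin stays disrupted throughout uptake. Keep each drug at its working concentration in the DNA-containing medium, and confirm the disruption once by phalloidin staining of parallel wells at the end of the hour.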